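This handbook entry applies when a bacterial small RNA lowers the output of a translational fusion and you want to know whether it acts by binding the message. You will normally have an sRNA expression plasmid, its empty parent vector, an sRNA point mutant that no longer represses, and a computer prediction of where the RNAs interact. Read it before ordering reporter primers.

Compensate every plausible site, separately and together, before rejecting pairing.

1. Search the leader and early coding sequence for all matches to the mutated sRNA region, including weak and wobble matches, because one segment can bind twice.
2. Build single and combined compensatory reporters, because repairing one genuine site may restore nothing.
3. Test both sRNAs against each reporter's own empty-vector control, because edits shift basal expression.
4. Read the panel together, because an untouched site can sustain wild-type repression. If only the combined reporter switches specificity, both sites take part.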